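A plant biologist naturally assumes that roots experience the dose put into their dish. Yet Medicago roots given a long chitin fragment cut it into weaker pieces within minutes. Their response reflects what is left, so they seem less sensitive than they are.

An analyst likewise trusts a freezer. But the metabolite NAD+ can rise in frozen water extracts of dried blood, probably because enzymes survive drying and make it from related molecules. A deficient donor could then appear healthy.

In both, chemistry continues after the experimenter considers the sample fixed, and repetition reproduces the error.

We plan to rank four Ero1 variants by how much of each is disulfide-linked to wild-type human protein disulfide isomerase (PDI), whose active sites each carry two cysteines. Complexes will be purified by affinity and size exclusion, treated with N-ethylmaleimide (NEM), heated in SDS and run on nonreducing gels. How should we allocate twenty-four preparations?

This plan also assumes that one step ends all reaction. The linkage, like the chitin, has its destroyer close by: PDI's second, resolving cysteine. Like the presumed blood enzymes, it outlasts the treatment, apparently by being buried, and then breaks the bond during unfolding. Most linkage can vanish, so the ranking might reflect bond survival. Unlike a storage problem, this isn't cured by promptness, and extra NEM doesn't help. Spend half the preparations on controls.

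1. Prepare each variant three times with wild-type PDI and three times with the resolving-cysteine mutant C400A.
2. Measure each molar ratio on a reducing gel.
3. Block with 20 mM NEM for 10 minutes, and confirm that mutant and wild-type complexes migrate alike without reduction.
4. Report wild-type linkage as a lower bound, beside the ratio and the mutant value, which may overstate it. Don't rank on lower bounds alone.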